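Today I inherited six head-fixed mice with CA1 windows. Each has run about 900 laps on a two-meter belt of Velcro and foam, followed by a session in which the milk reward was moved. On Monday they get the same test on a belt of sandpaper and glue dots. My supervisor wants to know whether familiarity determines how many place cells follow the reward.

Monday alone cannot answer this, because sandpaper will be both new and second. A second environment can turn CA1 mostly goal-referenced and leave it so despite equal practice. I will continue to 900 sandpaper laps, move the reward half a belt again, and compare each mouse with its Velcro baseline. Recovery would point to novelty. Persistence would point to history, provided controls retested on Velcro hold steady. The tactile-belt evidence is slim, and labs disagree for unexplained reasons, with virtual reality tending to preserve spatial coding. I have to check it here.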